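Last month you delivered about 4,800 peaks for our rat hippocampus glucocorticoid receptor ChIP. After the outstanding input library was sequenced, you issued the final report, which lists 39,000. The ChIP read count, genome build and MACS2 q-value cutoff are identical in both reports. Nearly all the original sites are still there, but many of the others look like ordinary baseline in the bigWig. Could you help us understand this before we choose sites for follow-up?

My best bet is that adding the input changed the background model, and that most of the extra peaks are artefacts. Without a control, MACS2 estimates local background from the ChIP itself. With one, it uses the control, so wherever even a matched input underestimates the ChIP background, noise can become significant. A good input can reveal more sites, but an eightfold rise with flat signal is suspicious.

The quickest test is to rerun the final command with and without the input, fixing fragment length to the measured insert size (--nomodel --extsize) and removing any blacklisted regions. About 4,800 peaks without it and far more with it implicates the input or its handling, while similar counts point to settings or ChIP processing.

Then I would check these in order:

1. The input may be shallow, uneven or heavily duplicated. MACS2 normally scales the larger library down, but scaling a sparse input up can inflate false positives. Compare usable read counts and scaling options, then restore default scaling or obtain more input reads.
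2. Other settings may have changed. Compare the headers of both peaks.xls files, especially for --nolambda, --keep-dup, genome size and fragment size, and rerun with matching settings.
3. The input may be mismatched or misprocessed. Check its identity, mapping rate and coverage at the new sites, and replace it if necessary.

Counts cannot tell you which list is right, so inspect the additions separately, comparing summit with flanking ChIP coverage, and motif frequency with matched random regions. If they are mostly flat and motif-poor, use the no-control list, minus sites with a matching input pileup. If they are convincing, keep the input.

For follow-up, start with sites shared by both reports, ranked by enrichment and a glucocorticoid response element near the summit. Hold the additions unless they show central motif enrichment as a group and a sample validates by ChIP-qPCR.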